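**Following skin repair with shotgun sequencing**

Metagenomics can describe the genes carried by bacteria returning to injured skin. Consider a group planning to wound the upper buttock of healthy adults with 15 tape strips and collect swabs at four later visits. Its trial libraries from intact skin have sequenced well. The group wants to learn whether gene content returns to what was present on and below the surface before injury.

The fresh wound is an unsuitable reference on any sequencer. By about 15 strips, bacterial DNA is typically undetectable, so contaminants dominate the microbial reads and exaggerate later distances.

Collect baselines from three separate patches on one buttock, stripped 0, 5 and 10 times, with the last serving as the deep reference. On the other buttock, make one 15-strip wound per visit. Compare each with that person's surface and deep profiles.

Because findings are inconsistent across laboratories, first verify by qPCR that your reference depth exceeds blanks.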